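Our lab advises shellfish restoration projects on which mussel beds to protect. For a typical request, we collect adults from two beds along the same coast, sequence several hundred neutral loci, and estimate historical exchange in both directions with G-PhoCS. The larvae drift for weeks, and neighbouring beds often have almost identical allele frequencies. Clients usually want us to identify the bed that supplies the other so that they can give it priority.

1. Launch at least three chains with different seeds. Above roughly one effective migrant per generation, the apparent source bed can switch between runs, probably because nearly complete mixing obscures direction. One tidy posterior cannot reveal this.
2. For each chain, calculate Nm(A to B) = M(A to B) × θ(B) / 4, using the mutation-scaled migration rate and the receiving bed's mutation-scaled size. If either direction exceeds about 1, distrust both, since the smaller value may also be wrong.
3. Tabulate chains separately, because pooling conceals disagreement.
4. Before naming a source, simulate sequences matching the beds' population sizes, split time and sampling, with one-way and equal exchange at Nm of 0.01, 0.1, 1, 2 and 10. Analyse them in replicate with your real settings. The cutoff rests on limited evidence, so check that true directions return and equal exchange stays equal.
5. Confirm extensive mixing independently, for example with near-zero FST.
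6. Unless chains and simulations both support more, report high gene flow of unresolved magnitude and direction. Otherwise a random seed could decide which bed gets protected.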